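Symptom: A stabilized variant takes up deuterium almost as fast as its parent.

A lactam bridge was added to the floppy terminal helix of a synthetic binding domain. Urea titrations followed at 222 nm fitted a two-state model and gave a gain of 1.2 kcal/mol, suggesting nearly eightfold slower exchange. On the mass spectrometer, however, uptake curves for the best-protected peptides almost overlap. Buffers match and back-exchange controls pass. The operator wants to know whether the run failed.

Likely cause: The run may be fine. Ellipticity counts every helix, so securing a floppy one can shift a titration while barely affecting core opening. The fitted gain is a likely ceiling.

Action: Expect a core rate ratio near one. Label both proteins at identical times, concentrated between a quarter of the parent's core half-life and three half-lives. Given EX2 kinetics, calculate the global gain as RT ln(k_parent/k_variant) from the slowest amides. Evidence for this explanation is limited, so check it with short labeling pulses, looking for greater slowing near the bridge.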